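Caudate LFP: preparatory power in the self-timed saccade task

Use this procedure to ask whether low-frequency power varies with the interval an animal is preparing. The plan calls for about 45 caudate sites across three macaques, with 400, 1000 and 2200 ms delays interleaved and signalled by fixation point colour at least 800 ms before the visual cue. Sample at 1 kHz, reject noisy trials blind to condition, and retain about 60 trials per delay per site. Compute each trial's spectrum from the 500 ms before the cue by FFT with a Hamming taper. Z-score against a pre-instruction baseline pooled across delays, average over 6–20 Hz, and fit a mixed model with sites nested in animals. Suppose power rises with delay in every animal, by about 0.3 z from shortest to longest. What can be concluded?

The taper's job is to limit leakage, but it also broadens each frequency. A 500 ms segment gives 2 Hz bins, and the Hamming main lobe extends about 4 Hz either side, so the lowest bins include some activity below 6 Hz. Sidelobes are more than 40 dB down, so slow drift would have to be very large and dependent on delay to drive the whole band average. Detrending each segment is an easy check. Single-taper estimates are noisy, but averaging about eight bins, 60 trials and 45 sites greatly reduces that noise. Since window length and taper are identical across delays, the noise gives no reason for an ordered rise in all three animals.

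The colour instruction also evokes a sensory response. However, the window begins at least 300 ms after the colour appears, when most of that transient has passed, and a residual would have to follow delay order in every animal. That is unlikely, although reassigning the colours would exclude it formally. The window also ends before the cue, so neither the cue response nor the differently timed saccades can enter it.

The remaining steps treat the conditions alike. Interleaving spreads electrode drift and satiety across delays, rejection is blind, and the pooled pre-instruction baseline applies one scale to all three conditions at each site, so it cannot manufacture their ordering.

It can be concluded that, in these three macaques, pre-cue caudate power at about 6–20 Hz increases modestly with the instructed interval, by about 0.3 baseline standard deviations from 400 to 2200 ms. This is a correlate of the preparatory state. It does not show that the activity controls timing, or separate timing from the accompanying expectation of a later reward.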